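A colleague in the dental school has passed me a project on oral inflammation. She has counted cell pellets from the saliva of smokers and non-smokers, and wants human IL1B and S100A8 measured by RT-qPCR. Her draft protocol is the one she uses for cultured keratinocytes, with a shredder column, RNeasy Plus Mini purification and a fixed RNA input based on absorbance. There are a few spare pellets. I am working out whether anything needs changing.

I must add a 5-minute vortex with mixed 0.5 and 1.0 mm ceramic beads before the gDNA eliminator column. Saliva is full of bacteria, and the tough ones probably survive buffer and shredding. The column removes only freed DNA, so theirs could reach the eluate, raise its absorbance and make me underload RNA. Digesting it afterwards can take repeated DNase rounds that damage the transcripts.

I will bead-treat about a million cells in 350–600 µL of RLT Plus, leaving a margin for liquid trapped among the beads. After spinning at 12,000 × g for 1 minute, I will put the supernatant through the eliminator and recover RNA from the flow-through, with no DNase.

I am borrowing this from sputum, where the evidence is modest, so saliva needs its own check. I will halve the spare pellets, use beads on one half of each, and test the RNA directly by universal bacterial PCR. I want to see the band vanish with beads, alongside a blank reaction showing that the polymerase is clean.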